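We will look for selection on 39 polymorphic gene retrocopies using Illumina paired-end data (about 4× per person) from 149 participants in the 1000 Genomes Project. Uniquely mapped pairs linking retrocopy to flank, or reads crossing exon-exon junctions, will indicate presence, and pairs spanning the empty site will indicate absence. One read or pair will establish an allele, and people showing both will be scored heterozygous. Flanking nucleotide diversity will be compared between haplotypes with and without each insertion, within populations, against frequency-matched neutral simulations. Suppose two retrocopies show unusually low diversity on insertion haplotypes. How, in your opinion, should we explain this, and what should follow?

Let's follow a chromosome carrying the insertion. It arose once, on one background, and accumulates flanking variation over generations. A young insertion therefore has low diversity even when neutral, which our frequency-matched simulations allow for. Its later stay in cultured cells and passage through extraction leave that inherited pattern essentially intact.

Now it is sheared, and its fragments may go unread. In a heterozygote, each allele gets about 2× coverage, so we would miss a single junction roughly 14% of the time. But pairs span more than their sequenced bases, and the insertion offers two flanks plus exon junctions, so actual dropout should usually be lower. If we miss the empty allele, we put an unrelated haplotype into the insertion group, generally raising its diversity. If we miss the insertion, we lose a carrier largely regardless of its flanking sequence. To manufacture our signal, we would need to lose the divergent carriers preferentially, which is unlikely. Dropout mainly costs us power.

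We also have 39 chances to find an outlier. At a nominal 5% threshold we would expect about two, so the strength of each departure matters.

We should read these two as candidates for recent positive selection, with insertion haplotypes apparently rising faster than drift predicts. Low coverage does not overturn that reading, although marginal significance would leave it only suggestive, and the favoured variant could be a linked neighbour. Next we should confirm genotypes and phase, look for extended haplotype homozygosity in independent samples, and test whether either retrocopy is expressed or alters nearby transcription.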